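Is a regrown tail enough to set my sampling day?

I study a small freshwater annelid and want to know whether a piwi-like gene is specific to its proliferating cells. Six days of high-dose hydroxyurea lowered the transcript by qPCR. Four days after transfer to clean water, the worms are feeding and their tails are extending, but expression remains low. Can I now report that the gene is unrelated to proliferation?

No, because animals can lengthen without restoring their dividing cells. Juvenile liver fluke can regrow after prolonged, high-dose hydroxyurea while EdU labelling stays low, although that evidence is slight and cannot predict your species. Pulse treated and same-age untreated annelids with EdU at both sampling times, and measure an established proliferation marker beside your gene. If labelling and the marker remain depressed, low expression fits your hypothesis. Lack of rebound counts against the gene only once proliferation has returned, so pilot weaker doses and longer washouts if you need that test.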